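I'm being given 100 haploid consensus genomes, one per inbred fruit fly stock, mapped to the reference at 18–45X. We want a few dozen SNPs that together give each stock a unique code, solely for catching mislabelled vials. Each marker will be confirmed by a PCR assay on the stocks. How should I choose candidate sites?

The obvious start is to keep sites called in every genome, which means discarding material by a criterion linked to what it contains. Such steps can distort an inventory, as when purifying one kind of bacterial enzyme compartment misses a second kind altogether, for unknown reasons. Here, variable sites fail most often, so I may lose most variants and favour reference-like sequence. For a diversity estimate, I'd have to tolerate gaps and select genomes above the depth where distance levels off.

But the distortion matters only if the survivors must represent the genome, and these need only identify vials. A confirmed difference separates two stocks however many other differences I discard. I'll take the sites called in all 100, pick SNPs until every pair of stocks is distinguished, and order the assays.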